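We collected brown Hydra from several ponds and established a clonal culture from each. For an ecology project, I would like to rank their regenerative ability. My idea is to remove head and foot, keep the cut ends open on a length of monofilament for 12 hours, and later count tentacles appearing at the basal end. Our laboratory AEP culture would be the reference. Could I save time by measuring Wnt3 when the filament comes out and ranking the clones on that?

Wnt3 cannot give you that ranking. The laboratory strains Basel, 105 and AEP all raise Wnt gene expression under prolonged injury, but ectopic heads follow only in the first two. A pond clone could likewise show strong induction and build nothing. This also makes AEP a poor reference, since a blank result from it cannot tell you whether the procedure worked.

Your surgery would hide responsive clones too. As the oral end regenerates, it suppresses head formation at the basal wound, probably because its inhibitory ability returns sooner. It has to be removed a second time.

I would proceed as follows.

1. Make Basel the reference and include it in every session.
2. Cut head and foot from each polyp and insert the filament straight away.
3. Thread one set from each clone lengthwise. After 12 hours, take out the filament and discard the oral half.
4. Pierce a second set sideways through the mid-body for 12 hours. Basel treated this way is your positive control.
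5. Impale some intact polyps as negative controls. In another set lacking head and foot, pull the filament out immediately to see what a brief wound does.
6. Four days after injury, tally ectopic tentacles on each individual, including isolated ones.

Try this on a small scale before deciding how many animals you need. Knowledge of the strain difference is slim, comes from sideways wounds, and does not predict what wild isolates will do. If a clone induces Wnt3 but grows no extra structures while Basel does, its background is the first explanation to consider.

Finally, call the trait you are ranking the tendency to form ectopic heads after injury. A clone that scores zero may replace a lost head perfectly well. If ordinary regeneration is your real interest, decapitate a separate set and time the return of their tentacles.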